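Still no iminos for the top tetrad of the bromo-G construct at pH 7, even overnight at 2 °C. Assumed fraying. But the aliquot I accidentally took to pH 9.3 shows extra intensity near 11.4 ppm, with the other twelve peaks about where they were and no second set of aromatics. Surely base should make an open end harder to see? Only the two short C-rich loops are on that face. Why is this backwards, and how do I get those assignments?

My best bet is that the tetrad is intact but broadened by exchange in the loops. Pairing raises cytosine's pKa, so C:C pairs stacked on that face could switch between protonated and neutral states even at pH 7. On the microsecond to millisecond timescale, that can erase all four neighbouring iminos. Base or acid would favour one state and sharpen them, whereas cooling may not slow the motion enough. Fraying should, as you say, look worse at high pH.

If you used KOH in a low-salt sample, the extra potassium might instead have stabilised that end. Check by adding equivalent KCl at pH 7.

Titrate part of the aliquot down to pH 4.5 in half-unit steps, recording 1Ds and short TOCSYs. Don't reanneal, since that can change the conformer mixture. Iminos that vanish and then return in acid would support loop exchange, as would broadened cytosine H5/H6 peaks. A signal near 15 to 16 ppm would strongly suggest C:C+ pairing, though exchange can hide it. Make sure your excitation reaches that far.

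For assignments, use the pH that gives the fullest intensity, probably below 6, keeping pH 9.3 as a fallback because base speeds solvent exchange. Check that the extra intensity integrates to about four protons, since they may share one peak. Run a 200 to 300 ms NOESY at 10 to 25 °C, wherever they separate best, trace the H1/H8 contacts around the tetrad and connect them to the assigned tetrad below. Any 8-bromo-G lacks H8, so rely on imino contacts there.

If overlap persists, use site-specific 15N labelling at 2 to 5% on the unmodified guanines. Follow the aromatics through the titration to confirm that you are assigning the same fold as at pH 7.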